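A quick look at a bacterial mutant's clumps in a flow chamber suggests that it still builds some biofilm. Yet gentle flow leaves settled cells lying there, and they stain just as attached ones do. A faster flush separates them. Any measurement that records only presence will exaggerate attachment.

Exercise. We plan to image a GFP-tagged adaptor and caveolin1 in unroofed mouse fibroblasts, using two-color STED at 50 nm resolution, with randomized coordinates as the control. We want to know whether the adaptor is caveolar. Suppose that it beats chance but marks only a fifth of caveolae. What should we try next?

Solution. Overlap is standing in for attachment, so anything lying close enough gets counted. The caveola corresponds to the biofilm, and protein on an adjoining structure to the settled cells. Caveolae often border clathrin coats, so the adaptor could be wrongly called caveolar. Randomizing destroys that adjacency, letting a neighbor beat chance, and a uniform membrane control misses it too.

Since this neighbor cannot be flushed away, stain clathrin heavy chain as a third color in the same sample. Both a real partner of some caveolae and a clathrin protein can score about 20%, so examine caveolae individually for signal within 75 nm of the center. Separate those within 100–150 nm of a clathrin edge from the rest, varying this unvalidated cutoff. Accept the adaptor if it persists away from clathrin and exceeds both chance and a clathrin-associated reference, dynamin2.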